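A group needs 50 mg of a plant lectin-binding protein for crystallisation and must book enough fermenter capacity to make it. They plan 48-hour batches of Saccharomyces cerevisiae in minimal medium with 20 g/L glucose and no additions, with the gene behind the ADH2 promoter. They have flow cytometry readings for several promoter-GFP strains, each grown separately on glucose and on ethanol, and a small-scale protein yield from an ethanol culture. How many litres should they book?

The usual calculation divides 50 mg by the yield per litre on ethanol, assuming that a batch becomes an ethanol culture once its glucose is gone. That assumption can overstate ADH2 expression roughly thirtyfold.

Consider how a reading arises. A stable protein at level P per cell follows dP/dt = s − μP, where s is its synthesis rate and μ is the growth rate. Cells growing on ethanol have generations in which to approach P = s/μ. In a glucose batch, a repressed promoter reaches the diauxic shift with P near zero, so the harvest depends on synthesis afterwards. The ethanol reading never measured that rate. Protein synthesis may be limited after glucose exhaustion, which would penalise late starters, although the cause is uncertain.

The promoter and the volume must therefore both come from the batch itself.

1. Choose promoters that rise across the shift. SSA1 peaks near 48 hours and comes first here, while HXT7 peaks near 24. Keep ADH2 for comparison.
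2. Because gene dosage also affects s, integrate each GFP fusion at one locus with one terminator. Add TEF1 and GFP-free controls.
3. Grow them in production medium with 100 mM MES. Sample early, every four hours around the shift, and through to harvest, locating the shift with glucose and ethanol assays.
4. Read 5,000 to 10,000 cells immediately. Since size and complexity affect brightness, calculate N = FL / sqrt(FSC × SSC) from mean fluorescence, forward scatter and side scatter. Since cells autofluoresce, report 100 × (N / Nref − 1), with Nref from the parallel GFP-free culture.
5. Require low early and high late values. Check stress-responsive SSA1 for leakage in the producer, and remember that P records accumulation rather than current transcription.
6. Put the real gene behind the best two and measure growth and yield, because SSA1's support is limited to reporter fluorescence.

The volume to book is 50 mg divided by the better purified yield in mg/L, plus a margin.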